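Five minutes in detergent strips the lamin lining from worm nuclei entering meiosis, because phosphorylation has loosened it. Some mutants with fewer phosphorylation sites are stripped just as readily, although their lamin fails to move into the nuclear interior. The remaining phosphorylation is possibly enough for the easier task.

Likewise, a bacterial sensor kinase with a damaging mutation may regulate a reporter gene perfectly, since a remnant of its activity does the job. Only a direct rate measurement shows the loss. In both cases the score can stay level while the property of interest declines.

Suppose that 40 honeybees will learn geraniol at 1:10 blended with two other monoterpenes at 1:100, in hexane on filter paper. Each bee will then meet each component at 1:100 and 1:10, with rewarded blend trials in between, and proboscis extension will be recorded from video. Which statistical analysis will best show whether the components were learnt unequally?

Any analysis depends on the score being free to vary, and a binary response to ample stimulation may already be at its limit. Memory is the hidden quantity here, as phosphorylation and kinase activity were above, and extension is the easily satisfied assay. Even weak memories probably produce it at these strengths. Most bees may well respond to everything, and a correct calculation could then return a misleading absence of difference.

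The worm and kinase problems call for a second kind of measurement, whereas the bee assay can be kept if the odours are weakened. Because training concentrations can hide unequal learning, add all three components at 1:1000, presented first. Pilot that dilution, and check in other bees that each odorant remains learnable and distinguishable. Among bees that keep responding to the blend, apply Cochran's Q, then compare each of the nine stimuli with the blend by McNemar tests at 0.05/9, or 0.0056. Report exclusions and proportions, and look for the separation at 1:1000.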